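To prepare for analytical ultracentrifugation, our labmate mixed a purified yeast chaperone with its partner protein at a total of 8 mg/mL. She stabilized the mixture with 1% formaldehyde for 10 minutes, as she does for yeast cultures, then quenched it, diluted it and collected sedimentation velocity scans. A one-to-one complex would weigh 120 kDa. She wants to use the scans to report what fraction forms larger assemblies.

These scans cannot establish that fraction. Ten minutes in 1% formaldehyde can aggregate isolated proteins, so any fast-sedimenting material may have formed during fixation. Diluting afterward does not undo covalent links.

I recommend a fresh preparation with BS³, which normally has little effect on overall shape at 1-10 mM over an hour. She should make it up just before use in an amine-free buffer around pH 7.4 and try 1 mM for 30 minutes, ending with 20-50 mM Tris, pH 8. Multiplying 1 mM by 120 kDa and dividing by 8 mg/mL gives a reasonable 15-fold excess over the complex. A short time series on a denaturing gel will reveal the earliest point with sufficient linkage.

She also needs an unfixed control, since chaperones often oligomerize by themselves. Before another spin, she should compare buffer-subtracted X-ray scattering from fixed and unfixed portions and discard conditions that add intensity below about 0.5 nm⁻¹. The recommended range has been checked on few proteins. Any later activity assay needs its own control, because NHS esters can remove up to about half of an enzyme's activity.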